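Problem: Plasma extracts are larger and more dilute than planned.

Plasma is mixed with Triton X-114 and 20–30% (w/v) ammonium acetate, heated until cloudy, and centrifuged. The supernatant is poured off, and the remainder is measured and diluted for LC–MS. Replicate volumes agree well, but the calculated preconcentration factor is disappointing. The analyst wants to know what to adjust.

At these salt levels, the surfactant-rich phase can settle between two aqueous layers. Pouring removes only the upper one. The lower one stays behind, inflating the volume and diluting the analytes, even when replicates agree.

Count the layers in a freshly spun plasma tube, since their arrangement depends on your conditions. If there are three, decant the top, pass a microsyringe to the tube bottom, and slowly withdraw the lower aqueous liquid. Only then measure and dilute the viscous phase. A second spin before measuring will reveal any aqueous liquid you missed.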